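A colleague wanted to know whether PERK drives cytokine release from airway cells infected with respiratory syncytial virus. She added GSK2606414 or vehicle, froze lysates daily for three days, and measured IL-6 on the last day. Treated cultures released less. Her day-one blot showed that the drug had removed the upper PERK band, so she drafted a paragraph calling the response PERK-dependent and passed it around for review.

Day-three cytokine levels reflect everything the drug did over three days, including effects that began after her blot. In Zika-infected A549 cells, GSK2606414 spares IRE1α phosphorylation at 24 hours but partly lowers it at 48 and 72, and titration does not separate this from PERK inhibition. That evidence is narrow, so her system needs its own check. She should blot PERK, phospho-IRE1α and total IRE1α from every day, comparing phospho-to-total ratios between drug and vehicle. ATF4 and spliced XBP1 cannot substitute, because they can fade while the sensors remain phosphorylated.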